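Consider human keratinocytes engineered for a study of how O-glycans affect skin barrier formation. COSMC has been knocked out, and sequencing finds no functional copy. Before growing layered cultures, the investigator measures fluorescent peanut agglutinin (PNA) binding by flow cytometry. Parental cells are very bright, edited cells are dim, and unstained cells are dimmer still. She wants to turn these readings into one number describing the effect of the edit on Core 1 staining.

Measure background in a C1GALT1 knockout of the same keratinocytes. The reason follows from what produces the fluorescence.

Each reading combines a background B, from autofluorescence and unrelated lectin binding, with a Core 1 signal. Write the parental reading as W = B + S and the COSMC-knockout reading as K = B + s.

Taking K as background assumes that s is zero. However, the edit removes only a chaperone of the synthase C1GALT1. COSMC2, originally regarded as a pseudogene, appears to do the same job poorly, so s can be positive despite complete editing. Unstained cells cannot supply B either, since they omit unrelated binding. Removing the synthase eliminates Core 1 while retaining that binding.

Assuming similar background across the lines, subtraction and division give

R = s / S = (K − B) / (W − B).

To obtain and interpret these terms, work in this order.

1. Treat all three lines with neuraminidase so that sialic acid does not mask s.
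2. Stain with PNA, including no-lectin and competing-sugar tubes. Competition establishes only that binding involves carbohydrate. Confirm Tn with Vicia villosa agglutinin, which can be bright whether or not s is zero.
3. Acquire at shared settings that resolve dim cells, and calculate R.
4. Inspect the histogram. A small, fully bright population suggests mixed cells, whereas a general shift above B probably reflects residual Core 1.
5. Delete COSMC2 as well, with gene-specific guides and primers. If it supplies s, K should fall to B. Expressing COSMC2 in those negative cells should restore some signal.

R describes lectin binding, and glycan amounts would require mass spectrometry. Evidence for the backup is confined to staining in a few lines, so keratinocytes may differ. Without these controls, report Core 1 as strongly reduced. If the barrier study requires none, use the verified synthase knockout.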